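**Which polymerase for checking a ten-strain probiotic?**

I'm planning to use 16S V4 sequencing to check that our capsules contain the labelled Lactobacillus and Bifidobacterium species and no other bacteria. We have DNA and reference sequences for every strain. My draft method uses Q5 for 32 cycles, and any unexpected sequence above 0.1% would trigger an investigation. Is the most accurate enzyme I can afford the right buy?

**Best answer:** Not necessarily. Your false alarms could come from chimeras, which are PCR hybrids of the strains that belong there. For a simple V4 mixture run for 30 cycles, Q5 can halve the base errors of AccuPrime and still leave about 8% of reads chimeric, versus about 1%. Software treats these problems unequally. Preclustering at 2 nt can remove roughly nine-tenths of base errors, whereas UCHIME may leave half the chimeras behind.

Your own reaction conditions could shift the ranking, but you have the materials to find out:

1. Pool the ten DNAs as a mock.
2. Amplify it with Q5, AccuPrime and KAPA HiFi, each at 32 and 27 cycles. Fewer cycles mean fewer chimeras.
3. Sequence the products, noting yield and error rate after denoising.
4. Use seq.error in mothur to match reads to all possible reference chimeras, and see which survive your filter above 0.1%.

Replace Q5 if another enzyme clearly cuts chimeras at similar yield with tolerable errors. If none does, keep it. Then lock in the shortest cycling that gives enough product for every batch.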